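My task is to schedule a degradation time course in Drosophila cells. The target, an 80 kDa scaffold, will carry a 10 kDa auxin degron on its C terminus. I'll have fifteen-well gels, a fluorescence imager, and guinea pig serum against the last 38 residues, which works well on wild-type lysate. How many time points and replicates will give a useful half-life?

Every point on that curve relies on a probe whose record comes from a different form of the molecule. Probes grip small features, and a variant lacking the feature simply goes unreported. I remember that primers designed for one cattle mycoplasma strain miss a second version of a drug-target gene, along with any mutations in it.

My fusion could be that second version. Seeing nothing at ten minutes, I might infer very fast decay and keep shortening the intervals, when there had never been a signal to lose.

Serum against a short tail can lose all binding after that end is tagged, even with the full sequence present and unfolded. It may need the free carboxyl group. That's only a suspicion for ours, so I'll schedule a pilot first: wild-type cells and tagged cells with and without auxin, probed with both serum and anti-tag antibody. Once an antibody shows 90 kDa without auxin, I'll use it for six time points in three independent cultures.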